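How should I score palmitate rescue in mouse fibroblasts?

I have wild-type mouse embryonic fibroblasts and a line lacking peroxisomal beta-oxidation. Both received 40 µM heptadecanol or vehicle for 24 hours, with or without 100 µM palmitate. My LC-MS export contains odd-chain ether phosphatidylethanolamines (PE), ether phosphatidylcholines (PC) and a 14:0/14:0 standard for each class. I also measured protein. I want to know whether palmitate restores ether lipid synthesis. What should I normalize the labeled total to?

Split that total by head group first. In HeLa cells lacking peroxisomal beta-oxidation, palmitate restores ether PE labeling almost fully while ether PC stays put. In wild type, it markedly lowers labeled ether PC. A total therefore dilutes the mutant's fold recovery and drags down your reference, while PC alone misses the rescue.

Use PE(O-39:7) as your main readout and report PC(O-37:4) separately. For each, divide the peak area by its class standard's area, multiply by the standard amount, and divide by mg protein. Subtract the matching value without heptadecanol to get synthesis in arbitrary units.

Rescue means that the mutant's own PE value rises with palmitate. Show the level it reaches beside both untreated and supplemented wild type.

The evidence for this divergence is limited to HeLa cells at one dose and time, so examine both classes in your fibroblasts. Confirm that the markers are abundant and rise with labeling time, and that other labeled ether PE species agree. If a marker is weak, choose among O-37:4, O-37:5, O-39:6 and O-39:7 within its class.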